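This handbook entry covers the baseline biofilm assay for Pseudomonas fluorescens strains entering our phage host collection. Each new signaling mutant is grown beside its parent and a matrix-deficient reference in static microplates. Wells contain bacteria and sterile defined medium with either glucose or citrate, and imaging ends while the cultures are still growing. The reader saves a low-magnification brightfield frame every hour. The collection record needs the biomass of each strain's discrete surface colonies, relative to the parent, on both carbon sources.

Use the ordinary segmentation below and keep colonies regardless of how large they grow.

1. Read the plate map before choosing settings. In cultures undergoing extensive phage lysis, strains short of matrix can produce bulky aggregates that inflate their scores, and those runs need exclusion rules calibrated on an infected matrix-null strain. Baseline plates hold growing bacteria in medium alone, so that source of error is absent and no such calibration is needed.

2. Invert every frame. Dense colonies transmit less light, and inversion makes greater density correspond to a higher value.

3. Normalize local contrast and apply a Gaussian blur. The first operation makes compact colonies stand out despite uneven lighting, and the second prevents camera noise from breaking up their outlines.

4. Select one threshold for the entire comparison. It should leave blank wells empty and still pick up young colonies. Adjusting it strain by strain would mix your own choices into the biological differences.

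5. Median-filter the mask. This removes isolated pixels. Do not add an area cap, since the largest objects on these plates are ordinarily mature or fused colonies, and dropping them would understate strong producers.

6. View the outlines on a sample of early and late images. This catches bubbles, lost focus, and missed colonies. The matrix-deficient reference should give a low reading, as expected of a negative control.

7. Total the inverted intensity inside the mask. This reflects how dense the colonies are as well as how much surface they cover.

8. Divide by the parent's total for the same carbon source and time, then summarize across independent cultures. Matching the conditions keeps an effect of the medium from being attributed to the mutation.

9. Save the settings with the record and note that they apply to uninfected cultures, so that others can reproduce the measurement.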